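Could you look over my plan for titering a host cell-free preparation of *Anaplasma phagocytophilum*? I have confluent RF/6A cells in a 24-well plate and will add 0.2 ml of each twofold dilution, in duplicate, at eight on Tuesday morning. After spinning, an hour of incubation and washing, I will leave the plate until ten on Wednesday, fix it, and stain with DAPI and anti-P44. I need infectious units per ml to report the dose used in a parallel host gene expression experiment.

That schedule could give a titer roughly fourfold too low. Vacuoles start releasing bacteria at about 18 h, so by your 26 h fixation many originals will have emptied and small secondary ones will have appeared. One vacuole will no longer represent one infectious unit.

Release needs bacterial protein synthesis, so you can block it. Infect immediately after preparing the bacteria, and use antibiotic-free medium after washing. At 16 h, add chloramphenicol to 105 µM (34 µg/ml) in every titration well. Starting at four on Tuesday afternoon puts this step at eight on Wednesday morning. Leave the drug on until 24 h, then fix in ice-cold methanol for 10 min.

Average the DAPI- and P44-positive vacuoles in four fields per dilution, choosing wells with fewer than 50 per 40× field. Infectious units/ml equals that mean × (well area ÷ field area) × fold dilution ÷ 0.2.

Counts should halve at each dilution, and vacuoles should be full and perinuclear. Do not simply multiply an untreated count by four, because the loss is not a fixed fraction.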